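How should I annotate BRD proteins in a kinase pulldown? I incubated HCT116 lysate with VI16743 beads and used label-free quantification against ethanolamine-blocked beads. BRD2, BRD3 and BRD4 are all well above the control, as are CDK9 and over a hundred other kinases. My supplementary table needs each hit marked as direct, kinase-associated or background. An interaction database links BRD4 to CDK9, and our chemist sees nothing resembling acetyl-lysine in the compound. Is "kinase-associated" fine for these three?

That label would probably undercount your direct targets. Write "putative direct binder, probably through its bromodomains; indirect capture not excluded" for all three.

Chemically diverse kinase-inhibitor beads, including VI16743 and linkable SB203580, enrich these proteins together. Inhibitors can fit the acetyl-lysine pocket without carrying a familiar mimic, so your chemist's observation does not exclude binding. CDK9 would be on such broad-spectrum beads regardless. Most tellingly, BRD2 and BRD3 lack BRD4's C-terminal motif for recruiting CDK9-cyclin T, so the database link does not explain them.

Keep "putative," because the case for VI16743 rests on enrichment alone. To test it, titrate free ligand, a BET bromodomain inhibitor and a selective CDK9 inhibitor into separate lysate aliquots. Loss with free ligand shows only specificity. Loss with the BET inhibitor, plus retention while CDK9 is displaced, supports direct binding. Following CDK9 off the beads in the CDK9 inhibitor series supports indirect capture.

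Keep your blocked beads as the background control, since a kinase-inactive analogue might still bind bromodomains.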